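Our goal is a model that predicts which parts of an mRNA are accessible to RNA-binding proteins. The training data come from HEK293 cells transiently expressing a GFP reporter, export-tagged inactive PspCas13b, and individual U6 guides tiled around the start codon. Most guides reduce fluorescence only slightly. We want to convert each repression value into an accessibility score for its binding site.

Consider how each value arises. In a simple binding model, occupancy is C/(C + K), where C is the free guide-loaded Cas13b concentration in the cytoplasm and K is the site's effective dissociation constant. Repression depends on occupancy, but accessibility enters only through K. When C is far below K, even open sites look closed.

C requires protein and guide in the same compartment. The export tag relocates the protein, yet U6 guides remain mainly nuclear. Raising C therefore calls for an exported guide, and each design choice follows from that need.

A human U1 promoter of about 400 bp supplies a capped, exportable transcript, which starts best with adenosine. The Sm site would trigger re-import, so replace the entire snRNA body, stem-loop 4 included, with the 30-nucleotide spacer and direct repeat. Proper end formation calls for keeping the roughly ten native downstream nucleotides and the 3′ box.

Remeasure with unchanged protein, normalising each promoter to its own non-targeting guide. Fit the U1 data, allowing for position, since binding does not obstruct translation equally everywhere.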